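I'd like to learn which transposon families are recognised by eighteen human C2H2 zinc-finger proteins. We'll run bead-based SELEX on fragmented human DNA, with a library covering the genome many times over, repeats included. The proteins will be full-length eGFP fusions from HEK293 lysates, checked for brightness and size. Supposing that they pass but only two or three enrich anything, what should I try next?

Most people would wonder whether the target sequences were missing, but your library covers them amply.

I would look instead at what your checks certify. They establish that protein has been made, while your question requires it to perform. When further hurdles separate a checkpoint from the goal, samples can clear the first and fall at the rest. Malaria researchers meet this in hot conditions, where many mosquitoes carry parasite cysts in the gut but never get parasites in the salivary glands, so counting cysts inflates infectiousness.

Your bright, full-sized fusions are the cysts, and enrichment is arrival in the glands. You could easily overrate the preparations, spend weeks adjusting the selection, and decide that most of these proteins ignore transposons.

Change the protein source first. Human lysate gives a motif for only about one such protein in six, and E. coli-based translation for about one in ten. Wheat germ extract manages a little over half. Those rates are rough, and nobody knows why they differ. Move the inserts into an SP6 wheat germ vector with N-terminal eGFP, trying array-only versions of the large ones too. Allow 5 µL of coupled reaction per selection per cycle, include a known binder, and judge each preparation by whether its motif enriches reproducibly.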